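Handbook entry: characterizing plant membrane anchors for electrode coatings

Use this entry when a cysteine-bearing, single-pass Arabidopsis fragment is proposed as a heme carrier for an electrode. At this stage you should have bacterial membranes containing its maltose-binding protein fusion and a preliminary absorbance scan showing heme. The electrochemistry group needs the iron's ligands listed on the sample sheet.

Most people first pick one mild, UV-transparent detergent and trust the scan. However, detergent can break a cysteine–iron bond without removing the heme, making the ligand count too low.

1. Make fresh Triton X-100 and keep it cold and dark, because peroxides distort heme spectra.
2. Solubilize half the membranes in 1% Triton and half in 2% dodecyl maltoside. Sharing a batch excludes differences between cultures.
3. Purify on amylose in 0.1% Triton or 0.2% maltoside, respectively, to keep the fragments soluble.
4. Blank with each elution buffer and assay protein separately, since Triton absorbs at 280 nm.
5. Overlay the scans before assigning anything. Bands near 370 and 450 nm suggest two thiolates, and their replacement by one at 370–385 nm suggests ligand loss.
6. Test mutants in the detergent that retains both bands, since a disrupted site can mask their effects.
7. Run gel filtration to exclude free hemin, and confirm thiolates by electron paramagnetic resonance.
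8. List both detergents' results, because evidence favoring Triton is slight and some fragments are unaffected.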